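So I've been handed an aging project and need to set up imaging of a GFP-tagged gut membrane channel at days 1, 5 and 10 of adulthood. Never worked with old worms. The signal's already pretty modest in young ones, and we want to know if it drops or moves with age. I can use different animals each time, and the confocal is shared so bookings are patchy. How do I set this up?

Your main obstacle is gut autofluorescence, which rises with age and can hide a real drop. I'd try heat fixation, which nearly eliminates it at 488 nm in young adults, while membrane-anchored GFP generally stays bright and in place. Rinse worms in S medium without levamisole, add about 1 ml of 95°C water, and cool promptly (pilot a few seconds to a minute). They keep for months at 4°C with azide, so all ages can share one booking. It may work less well in old worms, so first compare fixed and live, tagged and untagged, at each age.

Pick L4s once or twice a week, keep them at 20°C, and transfer them daily while they lay, then every two or three days. Start about 80 for day 10 to cover losses, and aim to image 15 to 20 per age in three independent replicates. FUdR (about 50 µM from late L4) saves transfers but can affect aging. Age untagged worms alongside and treat them identically.

Excite at 488 nm and collect around 500 to 530 nm. Take short stacks of the same region, such as the anterior gut, with constant settings and no saturation.

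For live imaging, stagger cohorts. Old worms burst easily, so mount them gently on 3% agarose pads in 5 to 10 mM levamisole and image within 30 minutes. Add a 405 nm image to identify granules, and use spectral unmixing or lifetime gating if they swamp the signal.

Measure apical, basolateral and cytoplasmic intensity separately, subtracting age-matched untagged values, to distinguish loss from relocation. Include brightfield, since the lumen distends with age. Heat also rounds it, which could bias ratios, so confirm any shift live.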